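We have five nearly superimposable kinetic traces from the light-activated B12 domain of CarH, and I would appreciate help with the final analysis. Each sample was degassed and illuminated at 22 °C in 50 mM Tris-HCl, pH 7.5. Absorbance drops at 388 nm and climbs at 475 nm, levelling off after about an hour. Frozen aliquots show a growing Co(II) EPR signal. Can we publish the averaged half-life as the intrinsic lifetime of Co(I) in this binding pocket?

Traces like yours arise from every route that converts Co(I) to Co(II), including any promoted by the surrounding solution. Buffer is in vast excess over protein, so its contribution stays constant and can produce the same smooth curve every time. Your EPR confirms the product without establishing the cause. For CarH, the conversion is faster in Tris than in phosphate, so your average understates how long the pocket can hold Co(I).

Before publishing, divide one preparation. Transfer half by thorough buffer exchange into 50 mM sodium phosphate plus 100 mM NaCl at pH 7.5. Keep the rest in Tris, adjusting salt to equalise ionic strength, and use identical pH, temperature, degassing and illumination. Provided the curves are exponential, fit A(t) = A∞ + ΔA·exp(−kt) to each and quote ln(2)/k. Then check whether adding Tris back to the phosphate sample raises k.

Publish both half-lives with buffer, concentration, pH and temperature, and drop the word "intrinsic". The evidence covers few buffers and leaves the mechanism unsettled, so present the phosphate result as a minimum for what the protein can achieve.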